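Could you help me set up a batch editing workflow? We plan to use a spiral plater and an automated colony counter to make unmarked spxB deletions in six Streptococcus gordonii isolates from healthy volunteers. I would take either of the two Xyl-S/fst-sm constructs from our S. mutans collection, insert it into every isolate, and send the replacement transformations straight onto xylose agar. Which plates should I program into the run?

Schedule a run that measures selection before any replacement. Automated counting will report unedited colonies just as readily as edited ones, and your two constructs may not be interchangeable. Although both fst-sm alleles work in S. mutans, XylR(A7T) gives about a thousandfold drop at spxB in S. gordonii DL1, while XylR(A7S) gives essentially none. That gap is established for DL1, so each of your isolates needs its own measurement.

Insert the A7T cassette, IFDC4, and sequence all of it after transfer, because stray mutations can arise. For each isolate, spiral-plate several independent clones on agar with and without 1% (wt/vol) xylose. Add the matching cassette-free parent and a known working strain. Choose dilutions that leave both plates countable, then divide the concentration of colony-forming units on plain agar by that on xylose.

Aim for normal growth without xylose and a ratio of roughly a thousand or more. Where no clone passes, rebuild independently, then try another variant or selection method. Load only passing clones into the replacement run.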